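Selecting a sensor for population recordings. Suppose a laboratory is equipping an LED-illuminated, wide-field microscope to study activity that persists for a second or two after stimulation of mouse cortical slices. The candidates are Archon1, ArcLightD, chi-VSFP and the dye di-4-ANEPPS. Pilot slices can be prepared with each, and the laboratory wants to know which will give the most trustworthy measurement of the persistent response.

Candidates are commonly ranked by photostability in laser-illuminated cells, but that ranking has not been shown to transfer to slices. In one wide-field configuration, at least, Archon1 recordings fade 4–5% over three seconds and the others 1–2%. Archon1's responses are also roughly five times chi-VSFP's, so fading alone should not disqualify it.

For each candidate, acquire one stimulated and two unstimulated sweeps with identical field, duration and illumination. Subtract the first unstimulated sweep from both others, obtaining the response and an error estimate. Choose an indicator whose persistent response greatly exceeds its error, and use electrodes if none qualifies.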